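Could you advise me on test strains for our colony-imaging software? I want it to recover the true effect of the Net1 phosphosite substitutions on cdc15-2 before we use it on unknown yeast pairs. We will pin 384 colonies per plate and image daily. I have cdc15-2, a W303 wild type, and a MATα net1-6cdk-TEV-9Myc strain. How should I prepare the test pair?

Your standard would rest on a single fusion protein, taken to behave like the unfused one. Whatever is joined to a protein can interfere with its contacts, and an accurate measurement will faithfully report that interference. People tracking bacterial proteins into host cells meet this when a reporter on one end hampers delivery, possibly by covering a signal.

For you, the extra piece is TEV-9Myc. With it, net1-6cdk reportedly makes cdc15-2 sicker, while without it the allele suppresses cdc15-2. We don't know why. You could end up adjusting sound software to correct a sign that came from the strain.

Please remake the allele before you cross. Adding a tagged wild type won't cover you, as the effect may need both changes in one protein. Amplify the substitutions without the tag, introduce them scarlessly at your wild type's NET1 locus, and sequence the complete gene. Germinate the cross at 23°C, then pin several doubles alongside cdc15-2 siblings, including temperatures just above those siblings' limit.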